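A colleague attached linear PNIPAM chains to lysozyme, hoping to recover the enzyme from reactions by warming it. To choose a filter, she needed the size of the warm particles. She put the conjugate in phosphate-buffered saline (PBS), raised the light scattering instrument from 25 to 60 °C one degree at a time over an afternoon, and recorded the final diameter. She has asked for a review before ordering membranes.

That diameter reflects her heating schedule. Uncrosslinked PNIPAM forms smaller particles when it crosses its transition faster, and in water, waiting does not erase the difference. In PBS, it can also aggregate for hours, so her filter could prove too coarse.

She should measure a fresh aliquot at 25 °C, heat straight to 60 °C at 10 °C/min or faster, and read after about 30 seconds, with a water control at the same concentration. Her report needs the achieved rate, medium and time since heating. Small steps belong in a separate run to locate the transition.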